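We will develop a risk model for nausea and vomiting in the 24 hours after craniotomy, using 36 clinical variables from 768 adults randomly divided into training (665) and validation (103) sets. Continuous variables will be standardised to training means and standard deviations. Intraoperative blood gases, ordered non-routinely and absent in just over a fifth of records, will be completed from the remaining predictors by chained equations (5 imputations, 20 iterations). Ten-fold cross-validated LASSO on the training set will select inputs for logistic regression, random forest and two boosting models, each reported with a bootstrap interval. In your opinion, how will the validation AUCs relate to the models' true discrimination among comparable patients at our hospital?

A validation AUC is inflated when information about validation outcomes reaches the model. Scaling and LASSO selection use only training data here, which leaves imputation as the possible route. Roughly 160 records need blood gases filled in, including about 22 validation patients. Because the equations use only other predictors, they cannot insert those patients' outcomes. Even fitting them on all 768 records would share only predictor relationships, with a probably negligible effect.

Selectively ordered gases may come from sicker patients, so the imputed values could be systematically wrong. However, this affects a few of 36 variables in a fifth of patients, and future patients will have similar gaps. Any discrimination lost is a real property of the model, which validation will reflect.

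Sampling noise is much larger. Assuming an incidence of roughly 30 to 50%, the validation set contains about 30 to 50 events. For an AUC near 0.75, the standard error is then roughly 0.05, against a plausible imputation effect of around 0.01 or less. Differences among the four models will probably be only a few hundredths, so selecting the highest scorer would add slight optimism, which reporting all four avoids.

Each validation AUC should therefore be an approximately unbiased but imprecise estimate of that model's discrimination among comparable patients at the hospital, provided missing gases are handled the same way in use. The 95% bootstrap intervals should extend roughly 0.10 either side, and the models are unlikely to be reliably ranked.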